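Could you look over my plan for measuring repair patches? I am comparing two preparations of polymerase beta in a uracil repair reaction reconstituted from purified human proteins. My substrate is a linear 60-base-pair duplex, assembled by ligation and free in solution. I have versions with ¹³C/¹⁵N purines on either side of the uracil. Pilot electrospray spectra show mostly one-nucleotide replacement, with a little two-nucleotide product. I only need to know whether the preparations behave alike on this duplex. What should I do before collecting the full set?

Your plan is suitable. Ligated substrates cause trouble when they are closed plasmids, because those come out relaxed, and in egg extract relaxed circles can conceal long patches that supercoiled ones would reveal. That situation calls for comparing gyrase-treated and mock-treated DNA. Your duplex has free ends and cannot hold supercoils, and your question concerns that very duplex. You can proceed without gyrase.

1. Check that the ligated strands are full length and fully annealed. Record the mass of the unrepaired labeled fragment from each version as your reference.
2. Set up both polymerase preparations side by side at matched concentrations. Use one batch of substrate and the same stocks of the other enzymes and nucleotides. Include a reaction without polymerase.
3. Let the enzymes make the incision, and run a time course to find when repair is complete. This matters because a two-nucleotide product lies only about 1 Da from the unrepaired fragment in your downstream-labeled version.
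4. Recover the DNA, excise the labeled fragment, desalt it and collect negative-ion spectra. Convert each peak using mass = charge × (m/z + 1.008).
5. Assign the products. Replacement of U by T adds 14 Da, and each fully labeled purine lost subtracts about 15 Da. A shift of +14 Da therefore means that no labeled neighbor was replaced. If all the labels are gone, record a minimum length.
6. Divide each product's peak height by the total for all repair products. Analyze the two labeled versions separately, so that you can see any upstream replacement as well.
7. Repeat with independent reactions, and compare the difference between preparations with the scatter among replicates.

Report the distributions with the duplex sequence and enzyme concentrations. If short patches still dominate, take that at face value for this assay. If the distributions agree within the tolerance your work needs, treat the preparations as equivalent on this substrate.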